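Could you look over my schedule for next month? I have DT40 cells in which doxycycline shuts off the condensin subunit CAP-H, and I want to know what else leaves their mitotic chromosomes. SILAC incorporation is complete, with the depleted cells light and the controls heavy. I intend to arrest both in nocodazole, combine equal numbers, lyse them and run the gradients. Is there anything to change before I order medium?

Order extra light medium, and keep the cultures apart until their chromosomes are pure. Chromosomes short of condensin seem to break during isolation, so you could lose about half of them relative to controls, even in one tube. Their proteins would all look depleted. Rescaling to histones may not repair that, since it can make unchanged contaminants look enriched.

1. Pick a doxycycline exposure that still gives about 80% mitotic cells, even if some CAP-H remains.
2. Run identical, separate isolations, pooling about three per condition.
3. Assay each pool with PicoGreen, in its linear range, before adding SDS.
4. Choose a DNA mass m that both pools can supply. Combine a volume m/c of each, where c is its DNA concentration.
5. Confirm that all core histone ratios are near one, then report log2(R_protein/R_H4), with R as light/heavy.

The fragility is inferred from limited evidence, so compare your own DNA yields per mitotic cell. Believe small changes only if fresh pools repeat them, and image your main hits in intact cells.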